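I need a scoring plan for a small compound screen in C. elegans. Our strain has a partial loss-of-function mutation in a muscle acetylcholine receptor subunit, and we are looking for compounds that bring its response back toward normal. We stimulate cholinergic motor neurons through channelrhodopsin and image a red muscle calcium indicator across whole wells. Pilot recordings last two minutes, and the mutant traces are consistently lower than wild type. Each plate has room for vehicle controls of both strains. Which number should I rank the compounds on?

Rank them on peak ΔF/F₀, expressed as the fraction of the gap to wild type that each compound closes.

Peak height would be a poor choice for a vesicle-loading or priming mutant. Such animals can reach a normal peak despite very little release, probably because the muscle becomes more excitable, so they are scored on how early the peak-normalised signal falls during prolonged light. Your mutation is in the muscle receptor. Receptor defects give smaller responses, as your pilot shows, and normalising to the peak would discard the very phenotype you want to rescue.

1. Load about 1,000 age-matched animals per well, with vehicle mutant and vehicle wild type on every plate. Run at least three independent replicates.
2. Record a baseline to obtain F₀, then apply the same blue illumination to every well. Pooled wild type normally peaks near 10% ΔF/F₀ within 20 seconds. Your existing recording length leaves ample room for slower responses.
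3. Subtract the offset that blue light adds to the fluorescence. Check that animals grown without retinal give flat traces.
4. Take P, the maximum of (F − F₀)/F₀, for each well, using identical light smoothing throughout so that noise spikes do not set the value.
5. Confirm that the two vehicle groups are well separated relative to their scatter.
6. Calculate rescue = (P of treated mutant − P of vehicle mutant)/(P of vehicle wild type − P of vehicle mutant).
7. Shortlist compounds that repeatedly raise P beyond the vehicle mutant scatter. Three standard deviations is a reasonable starting threshold, but try it on fresh control plates to see how often it gives false hits.
8. Look at the raw baselines of the shortlisted wells, since a fluorescent compound or a change in resting calcium can distort the ratio.

A hit shows that the muscle response has improved. Record agonist-evoked currents afterwards if you want to show that receptor function itself has recovered.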